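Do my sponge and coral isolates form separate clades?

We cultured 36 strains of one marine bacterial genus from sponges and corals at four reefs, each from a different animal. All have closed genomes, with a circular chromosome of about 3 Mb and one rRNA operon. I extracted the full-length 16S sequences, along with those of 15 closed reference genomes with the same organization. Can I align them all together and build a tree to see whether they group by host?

Yes, you can. Pooling causes trouble when a genome carries divergent 16S copies, as can happen in Endozoicomonas. One strain may then occupy several branches, and sequences need sorting by copy type first. Your isolates and references each have one operon in a closed genome. Every strain contributes exactly one tip, so there is nothing to sort, and the ordinary workflow applies.

1. Confirm that all 51 genes are complete and in the same orientation. Record the host and collection site for each.

2. Add a few outgroup sequences from closely related genera, and align everything together. MAFFT Q-INS-i is suitable because it takes RNA structure into account. Inspect the alignment and trim ragged ends.

3. Infer a maximum-likelihood tree with 1,000 bootstrap replicates. GTR with gamma-distributed rates is a reasonable model.

4. As with any single-gene phylogeny, check that the groups you care about are stable. Run a bootstrapped parsimony analysis and a Bayesian analysis, confirm that the latter has converged, and take the strict consensus of the three trees. Describe branches that collapse as unresolved.

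5. Root the tree on the outgroup and label the tips by host and reef. A supported clade of sponge isolates from several reefs, ideally joined by sponge references from elsewhere, is good evidence of host association. A clade confined to one reef could reflect location instead.

Keep the conclusion at the level of sponges versus corals. The 16S gene changes slowly, so a failure to separate the isolates would not prove that they lack host preferences. If the tree is poorly resolved, or you later want to compare closely related hosts, your genomes already provide the material for a tree based on shared single-copy genes.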